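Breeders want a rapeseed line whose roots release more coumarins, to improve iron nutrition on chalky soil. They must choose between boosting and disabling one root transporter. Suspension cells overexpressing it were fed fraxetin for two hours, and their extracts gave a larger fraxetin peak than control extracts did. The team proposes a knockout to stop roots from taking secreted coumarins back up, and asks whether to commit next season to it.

The peak represents only free fraxetin, although two hours gives plant cells ample time to glycosylate it. The breeding choice depends on where all the fraxetin went.

Let F be the moles free inside cells and G the moles stored as glycosides. Cellular content is C = F + G. If M includes both forms in the medium, then, without losses or background, the dose is D = C + M.

Conjugation and hydrolysis exchange F and G without changing C. Only movement across the cell boundary changes R = C/(C + M).

Now write the free share as f = F/C. The measured quantity becomes F = f × R × D. Thus F can rise while R falls, provided f rises enough. An exporter can do this, though its mechanism and frequency remain uncertain.

Repeat the feeding and quantify both forms in both fractions, using fraxetin and fraxin standards. Confirm that C + M approximates D. If overexpression lowers R and raises M, the protein promotes export, and a knockout would probably reduce secretion. The opposite result favours the proposal. Check exudates from silenced roots before committing the season.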